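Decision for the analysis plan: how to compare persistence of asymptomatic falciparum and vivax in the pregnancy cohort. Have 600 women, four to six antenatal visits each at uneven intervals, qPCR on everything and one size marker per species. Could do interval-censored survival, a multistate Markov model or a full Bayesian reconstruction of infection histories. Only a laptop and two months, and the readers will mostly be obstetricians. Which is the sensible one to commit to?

I'll commit to a continuous-time multistate Markov model, using msm in R. It handles uneven visits, runs on a laptop and gives obstetricians mean weeks of carriage. Interval-censored survival struggles with infections already present at booking, and Bayesian reconstruction is too much for two months. With one marker, a reconstruction can also split long vivax infections into short ones joined by relapses, making vivax seem to clear faster than it does.

I'll fit negative and positive states per species, censor at antimalarial treatment (including preventive doses), and bootstrap by woman for the ratio of durations. The marker goes into a sensitivity analysis counting complete allele replacement as clearance and reinfection, with another allowing for missed detections. Vivax persistence will include relapses, so the ratio compares carriage rather than clearance of single infections, and I'll say so.

First I'll tabulate transitions. If there are too few for a stable fit, I'll report the proportion still positive at the next visit, adjusted for interval length.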